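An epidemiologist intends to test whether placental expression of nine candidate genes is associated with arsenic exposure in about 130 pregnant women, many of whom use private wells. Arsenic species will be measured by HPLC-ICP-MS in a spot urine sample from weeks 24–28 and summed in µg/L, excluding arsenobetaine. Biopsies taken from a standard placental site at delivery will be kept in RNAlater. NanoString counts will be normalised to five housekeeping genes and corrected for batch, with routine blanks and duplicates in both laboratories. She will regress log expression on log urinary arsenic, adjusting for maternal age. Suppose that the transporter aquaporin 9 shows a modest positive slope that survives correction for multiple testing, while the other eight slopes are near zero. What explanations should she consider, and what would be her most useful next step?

My first thought is that a concentration in spot urine reflects water intake as well as arsenic dose. Could that manufacture the slope? Dilution on one day in mid-pregnancy would have to track a placental transcript roughly three months later, while leaving eight others alone. Persistent differences in body size or kidney function could provide a weak link, but much of the variation is transient, and private wells can differ in arsenic by orders of magnitude. I would expect dilution mainly to add noise and flatten a real slope. Specific gravity on stored urine is a cheap check, though I doubt it would remove the association.

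Next I wonder about the biopsy. Aquaporin 9 is abundant in neutrophils, so maternal blood or inflammation during labour could raise its counts. That would create a slope only if those features also tracked arsenic. Nothing here suggests that they do, and a standard sampling site limits variation in tissue composition. A general RNA quality or normalisation fault is also unlikely to move just one gene.

Then I consider direction. Aquaporin 9 conducts arsenite, so exposure might raise its expression and thereby increase fetal transfer. Conversely, inherited differences in transport might influence both urinary excretion and placental expression. I would expect that contribution to be small beside differences in intake, although urine alone cannot separate the two.

I would therefore read this as a credible, modest association between arsenic exposure and placental aquaporin 9, with induction a plausible but unproven explanation. Her most useful next step is to test that one prespecified association in further pregnancies, measuring household water arsenic alongside urine and recording smoking, gestational age and delivery mode. A matching slope with water arsenic, which maternal physiology cannot alter, would considerably strengthen the case that exposure drives expression.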